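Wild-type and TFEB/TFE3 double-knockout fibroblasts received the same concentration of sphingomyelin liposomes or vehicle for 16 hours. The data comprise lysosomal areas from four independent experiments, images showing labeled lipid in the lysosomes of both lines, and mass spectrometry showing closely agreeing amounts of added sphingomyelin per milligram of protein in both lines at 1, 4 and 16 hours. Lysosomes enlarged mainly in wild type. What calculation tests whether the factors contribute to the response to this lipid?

Subtract each line's vehicle response from its treated response, and compare those differences at the common dose. The justification follows from how the signal arises.

A dose D produces an internal load L, defined as treated minus vehicle content per milligram of protein. In a simple linear approximation, L = uD, where u describes accumulation. Enlargement is R = sL, where s describes sensitivity. At equal doses:

R(knockout)/R(wild type) = [u(knockout)/u(wild type)] × [s(knockout)/s(wild type)].

Trouble arises when the first bracket falls below one. These knockouts can take up less even when fed, so poor delivery can resemble insensitivity, and doses must then be adjusted to equalize load. Laboratories disagree about that deficit, so check it in any pair you use.

Here, mass spectrometry supplies the check. Loads agree early and late, and the lipid reaches lysosomes. The first bracket is about one, leaving sensitivity.

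Fit area = genotype + treatment + genotype × treatment, with experiment as a block. An interaction supports a role after uptake, which rescue and evidence of factor activation in wild type would strengthen.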